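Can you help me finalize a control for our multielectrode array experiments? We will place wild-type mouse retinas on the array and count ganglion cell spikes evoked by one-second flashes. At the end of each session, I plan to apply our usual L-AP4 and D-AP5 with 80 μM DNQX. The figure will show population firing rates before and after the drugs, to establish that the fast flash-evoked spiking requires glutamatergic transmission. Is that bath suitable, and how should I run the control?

Use your usual bath. You are measuring population spiking to brief flashes, and under those conditions DNQX at your concentration with AP4 can abolish detectable rod- and cone-driven firing.

The case that calls for more is a voltage recording from mouse R-type ganglion cells during long light steps. There, the standard three blockers leave some OFF input, and 1 μM of the kainate antagonist ACET is added to remove most of it. Experience differs from lab to lab, so someone doing that experiment should compare membrane voltage before and after ACET. Your figure makes no claim about subthreshold voltage, and your own before-and-after spike counts provide the check it needs.

Run the control this way:

1. Let the retina settle until spontaneous firing is stable, then record repeated one-second flashes at the intensities used in the main experiment.
2. Fix your counting windows, with one before the flash, one just after onset and one just after offset. This captures both ON and OFF responses.
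3. Perfuse 100 μM L-AP4, 30 μM D-AP5 and 80 μM DNQX. Allow the chamber to exchange fully and the drug effect to level off.
4. Replay the identical flashes at the same intervals, following the same sorted units where possible.
5. Subtract each condition's own preflash rate from its onset and offset rates, since the drugs can shift spontaneous activity. Keep any slow, lingering discharge to bright flashes separate, as melanopsin cells can fire without synaptic input.
6. Confirm that the tissue remains viable, using continued spontaneous spikes or recovery during washout.
7. Plot the paired rates for each retina, and report the fast spiking lost in the three drugs as dependent on glutamatergic transmission.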